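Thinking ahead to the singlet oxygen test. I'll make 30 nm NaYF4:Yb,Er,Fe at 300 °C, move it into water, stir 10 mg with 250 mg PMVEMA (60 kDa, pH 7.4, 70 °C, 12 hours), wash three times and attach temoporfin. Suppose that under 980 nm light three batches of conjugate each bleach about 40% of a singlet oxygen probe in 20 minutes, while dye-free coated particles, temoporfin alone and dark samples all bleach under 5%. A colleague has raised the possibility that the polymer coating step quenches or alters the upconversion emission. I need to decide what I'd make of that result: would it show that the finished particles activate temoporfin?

Yes, that result would show that the finished particles activate temoporfin under 980 nm light. Bleaching reaches about 40% in three batches and needs particles, dye and light together. Dye-free coated particles rule out bleaching by heating or by the emission itself, temoporfin alone rules out direct excitation, and the dark samples rule out a light-independent reaction.

The coating could dim or alter the emission, but the conjugates tested already carry it, so any loss is included in the 40%. Quenching would reduce the bleaching and could not create it. I would record this as reproducible, upconversion-driven singlet oxygen generation by the conjugate.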